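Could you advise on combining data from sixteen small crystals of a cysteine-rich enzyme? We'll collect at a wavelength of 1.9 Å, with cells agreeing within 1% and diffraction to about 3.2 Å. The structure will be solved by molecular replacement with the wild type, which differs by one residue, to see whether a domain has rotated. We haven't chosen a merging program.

Many crystals, a long wavelength and plenty of sulfur make this resemble a job where the choice of software is decisive. That happens when the answer lies in differences so slight that leftover scaling errors can rival them. In sulfur SAD, where Friedel mates differ by about 1%, this is probably why an AIMLESS merge can fail while phenix.scale_and_merge reveals most of the sites.

Your phases will come from a known model, however, and a domain rotation shows in the mean intensities. Nothing you want depends on the difference between mates.

Merge conventionally. Index the sweeps consistently in POINTLESS, scale them together in AIMLESS, and set the resolution limit using CC1/2. Then run molecular replacement on the mean intensities, searching with the domains separately, and refine as usual.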